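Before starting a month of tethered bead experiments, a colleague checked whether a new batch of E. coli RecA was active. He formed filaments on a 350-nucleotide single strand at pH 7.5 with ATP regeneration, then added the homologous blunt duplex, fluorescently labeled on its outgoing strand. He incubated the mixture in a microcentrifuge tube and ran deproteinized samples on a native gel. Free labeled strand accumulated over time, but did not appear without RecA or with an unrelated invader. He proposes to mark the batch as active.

Review: The conclusion is sound. A short blunt duplex at pH 7.5 deserves a second look when it is fixed to a surface and exchange is followed by force-free bead motion. In that arrangement, even good RecA produces hardly any stable tethers, and the remedy is to expose 35–40 nucleotides complementary to the invader at each end of the anchored strand.

Here, however, both DNAs were free in a tube. Blunt duplexes do react in bulk solution, so he has no reason to redesign this substrate or lower the pH.

The gel can be read in the usual way. Accumulation of the labeled single strand shows displacement. Its absence without protein argues against spontaneous exchange, and its absence with an unrelated invader shows that homology is required. To put a number on the activity, he should divide the free-strand signal by the total signal in each lane, subtract the starting value and plot the result against time. He can then file that curve with the batch record and mark the protein as active.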